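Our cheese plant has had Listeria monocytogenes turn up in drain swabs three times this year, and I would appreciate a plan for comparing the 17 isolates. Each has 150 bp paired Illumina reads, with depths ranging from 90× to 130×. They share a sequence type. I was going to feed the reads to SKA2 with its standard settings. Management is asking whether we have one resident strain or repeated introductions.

The standard settings suit these data. The one that sometimes needs changing is the minimum k-mer count of 5. Below about 30×, genuine k-mers often fail to reach it, so SNPs vanish and isolates look too alike. Your shallowest isolate has 90×. At k=31, that gives k-mer coverage of up to 90 × (150−31+1)/150 = 72, leaving ample room above 5 after ordinary quality filtering.

1. Make a tab-separated file called `isolates.tsv`, with one line per isolate giving its name and the paths to its two read files.

2. Run `ska build -f isolates.tsv -k 31 -o drains`, leaving the count and quality filters alone. Here they will do their intended job of removing sequencing errors.

3. Run `ska nk drains.skf`. Each isolate's split k-mer total should be near the genome size of about three million. A large excess suggests contamination or errors, and a large shortfall calls for a look at that library.

4. Run `ska distance drains.skf`. Read the missing sites for each pair alongside its SNP distance, remembering that plasmids and prophages can differ between close relatives.

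5. If you want a tree, make an alignment with `ska align` and pass it to your usual phylogenetics program. Label the tips by drain and sampling date.

6. Report the software version, depth range, k and minimum count with the results.

Isolates that stay within a few SNPs of each other across all three dates would support a resident strain, although repeated arrival from a single supplier could look the same. Well-separated groups would favour independent introductions. SKA2 misses SNPs in repeats, and those within 15 bases of another variant at this k, however deeply you sequence. With that routine limitation in mind, you can take small distances as evidence of close relationship.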